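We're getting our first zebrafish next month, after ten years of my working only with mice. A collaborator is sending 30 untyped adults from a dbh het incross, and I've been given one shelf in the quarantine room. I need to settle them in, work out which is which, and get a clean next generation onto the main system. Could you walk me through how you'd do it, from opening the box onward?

Plan for the adults to stay in quarantine permanently, with only their bleached embryos moving across. Get the health report, genotyping protocol and your facility's import rules beforehand.

On arrival, float the sealed bags for 20 to 30 minutes to reach about 28 °C. Net the fish out promptly after opening, because ammonia becomes more toxic as CO2 escapes. House them at up to five per liter with lids, feed lightly the next day, and watch them for two to three weeks.

Have someone teach you fin clipping on spare wild types. For all 30 of yours, use 80 mg/L tricaine buffered to pH 7, because the usual 160 mg/L often kills adult dbh homozygotes and you can't pick them out by eye. Anesthetize singly, allowing for slower induction, and take the tail tip once the fish ignores a gentle pinch. If one stays responsive, let it recover and ask your vet instead of strengthening the bath. Watch each in fresh system water until it swims, and hold fish in numbered tanks until typed. Expect seven or eight homozygotes, possibly fewer.

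Breed from several hets, ideally outcrossed to wild types, since homozygotes sometimes die during or shortly after mating. Set pairs up overnight with a divider and pull it at lights-on. At about 24 hours, give embryos two five-minute baths in 30 to 50 ppm chlorine, rinsing after each, and transfer them in clean dishes. Bleach toughens the chorion, so they may need help hatching.

Feed from day five and genotype at two to three months. Bleach doesn't reliably kill Pseudoloma, so have the parents screened too.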